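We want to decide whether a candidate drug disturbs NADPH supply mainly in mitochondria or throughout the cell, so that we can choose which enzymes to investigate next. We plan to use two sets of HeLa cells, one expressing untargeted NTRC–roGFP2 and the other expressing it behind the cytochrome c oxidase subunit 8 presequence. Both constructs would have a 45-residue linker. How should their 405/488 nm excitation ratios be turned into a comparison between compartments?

Most people would calibrate both sets and subtract one response from the other. To see what that measures, begin with the light collected.

Background-corrected fluorescence adds across compartments, so the targeted construct gives

R = (F405,mito + F405,cyto) / (F488,mito + F488,cyto).

If w is the mitochondrial share of the 488 nm signal, this becomes

R = w × Rmito + (1 − w) × Rcyto.

Assuming that cytosolic sensor behaves alike in both sets, the difference between them is

R − Rcyto = w × (Rmito − Rcyto).

The 45-residue sensor fails to accumulate in HeLa mitochondria and glows in the cytosol, probably because import fails. Thus w is small, and the sets will look alike even if the compartments differ greatly. Calibration cannot recover the missing signal. The construct must change.

1. Join the presequence, NTRC with both catalytic domains, the 30-residue Gly/Ser/Ala linker and roGFP2. This version reaches mitochondria and responds essentially the same to NADPH in vitro.

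2. Confirm overlap with a mitochondrial dye, which supports taking w as near one. Protease protection provides proof of entry if needed.

3. Make matching inactive controls by changing the four active-site cysteines to serines. They still respond to dithiothreitol and peroxide, so test NADPH sensing by giving purified sensor and control 500 μM NADPH. Use dimers, because monomers do not respond.

4. In each compartment, obtain Rred with dithiothreitol and Rox with peroxide. With k as the oxidized 488 nm intensity divided by the reduced one, the sensor's oxidized fraction is

OxD = (R − Rred) / [k × (Rox − R) + (R − Rred)].

5. Subtract the OxD of time-matched untreated cells, since the mitochondrial signal can drift toward oxidation over hours in buffer.

Choose the enzymes by comparing these corrected changes, taking the mitochondrial value from the 30-residue construct.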